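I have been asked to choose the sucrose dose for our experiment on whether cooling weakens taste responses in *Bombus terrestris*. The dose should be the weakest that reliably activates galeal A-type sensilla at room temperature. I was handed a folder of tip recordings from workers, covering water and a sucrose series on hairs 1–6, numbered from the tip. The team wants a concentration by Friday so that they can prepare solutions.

I should base the dose on hairs 1–3 from every bee, and specify those hairs for the cooling experiment too. Hairs 4–6 fire more to water, and I cannot tell those spikes from the main sugar neuron's.

Could I save that half of the folder by subtracting blanks? Solutes suppress water firing, so if sucrose follows suit, I would subtract too much and might choose a needlessly strong dose. Adding position to the model would miss the same concentration dependence. Ignoring blanks could leave us studying how cooling affects a water response.

I will count main-neuron spikes 0.1–1.1 seconds after the contact artifact and fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with concentration categorical. My recommendation will be the lowest step significantly above water after adjusting for multiple tests, with the next lower step noted.

Since the positional evidence is slim, I will look at the water traces first and request a lactose series to check the remaining background. I also need water controls at each temperature.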